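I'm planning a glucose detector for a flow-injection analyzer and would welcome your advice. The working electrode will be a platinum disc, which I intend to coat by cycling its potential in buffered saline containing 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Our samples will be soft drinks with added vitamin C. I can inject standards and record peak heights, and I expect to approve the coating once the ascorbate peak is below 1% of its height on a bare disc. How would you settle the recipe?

I would compare two monomer concentrations before approving anything, because a tiny ascorbate peak tells you nothing about the size of the glucose peak.

For films grown at constant potential on platinum-iridium wire and calibrated in buffer, 10 mM monomer gives about 50-fold less glucose sensitivity than 300 mM. Both films stop more than 99% of the ascorbate current, so your criterion would pass either. Whether this carries over to discs or potential cycling isn't established. Results also differ between labs, and the opposite trend has been reported with flow injection, so you need to find the direction in your own analyzer.

1. Prepare one bath at 300 mM monomer, which is close to saturation, and one at your 10 mM. Keep the saline and 5 mg/mL enzyme in both.

2. Coat several discs from each bath, with identical polishing, potential limits, scan rate and number of cycles.

3. Inject glucose standards in buffer, holding the flow rate, injection volume and detection potential fixed. Fit each disc's slope of peak current against concentration over the linear range.

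4. Inject 1 mM ascorbate and 1 mM glucose separately. Divide the ascorbate peak by the glucose peak for each disc. A lower ratio means less interference.

5. Compare the slopes and ratios between groups, allowing for the scatter among discs. These two measures should carry the decision.

6. If either group is weak, calibrate all the discs with hydrogen peroxide and divide each glucose slope by its peroxide slope. Even good wire sensors give only about 2%, so judge one group against the other. A lower value in the weak group points to the enzyme layer, while a similar value points to peroxide detection.

Switch to 300 mM if it is clearly better on glucose slope and interference ratio in your flow cell. Otherwise, keep 10 mM.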